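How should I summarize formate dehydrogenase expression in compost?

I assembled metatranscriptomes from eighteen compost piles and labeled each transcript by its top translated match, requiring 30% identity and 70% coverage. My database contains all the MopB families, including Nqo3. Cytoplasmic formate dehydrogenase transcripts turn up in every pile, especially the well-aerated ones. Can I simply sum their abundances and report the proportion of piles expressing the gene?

Best answer: Check the metal ligand first. A substantial share of those transcripts could encode complex I Nqo3/NuoG. Having it in your database does not prevent this, because losing one ligand hardly changes a score. Translate every hit, however strong, preserving selenocysteine codons. Align with characterized enzymes and NuoG, and locate the metal-ligand column from a known structure, avoiding the iron-sulfur cysteines. Keep transcripts with cysteine or selenocysteine there, drop well-aligned ones with neither, and call the rest unresolved. Then recalculate abundances and positive piles, with and without unresolved transcripts, and state the fraction dropped.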